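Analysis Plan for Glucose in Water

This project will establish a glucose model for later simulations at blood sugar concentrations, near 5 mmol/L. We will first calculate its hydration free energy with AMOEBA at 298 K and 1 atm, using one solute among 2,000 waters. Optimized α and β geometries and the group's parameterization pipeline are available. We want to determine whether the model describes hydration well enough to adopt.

We will keep all oxygen quadrupoles at their unreduced gas-phase values. The conventional hydroxyl factor of 0.6–0.7 was calibrated for small alcohols. In glucose it weakens hydrogen bonding at five sites, and would be expected to leave our estimate 4–6 kcal/mol less negative than the commonly cited value.

1. Multipoles will come from Poltype2 with grid-based distributed multipole analysis. Hydrogens will receive no added scaling. Any change of scheme will require rechecking our targets.
2. Before production, we will audit the final parameters against the unscaled set, because the pipeline may reduce them automatically. Every component of a reduced quadrupole will be divided by the factor used, such as 0.7.
3. We will measure switching-off free energies and combine them as hydration = vacuum electrostatics − aqueous electrostatics − aqueous van der Waals.
4. Three independent replicates per anomer will supply the uncertainty, as bootstrap intervals tend to be too narrow.
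5. We will compare 0.36ΔG(α) + 0.64ΔG(β) with −25.5 kcal/mol. The β form should lie near −26, and a value around −21 will prompt another parameter audit.

Glucose barely evaporates, so that reference is insecure and adoption will require further checks. We expect approximately 11 solute–water hydrogen bonds, defined by donor–acceptor separations under 3.5 Å and angles over 145°. Donor lifetimes should be roughly 8 ps, probably an overestimate for α. A separate 0.1 mol/kg simulation should give a diffusion coefficient close to 6.6 × 10⁻¹⁰ m²/s after finite-size correction. Shell structure will not be a criterion, since scaling scarcely alters it.

Use will be limited to about 0.5 mol/kg and below. We accept that full quadrupoles worsen diffusion at high concentration, making it around fivefold too slow at 4 mol/kg. Extension to α1→4 oligomers will require separate torsion validation, and untested sugars will be run at both 0.7 and 1.0 against independent data. Small alcohols will retain their scaling.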